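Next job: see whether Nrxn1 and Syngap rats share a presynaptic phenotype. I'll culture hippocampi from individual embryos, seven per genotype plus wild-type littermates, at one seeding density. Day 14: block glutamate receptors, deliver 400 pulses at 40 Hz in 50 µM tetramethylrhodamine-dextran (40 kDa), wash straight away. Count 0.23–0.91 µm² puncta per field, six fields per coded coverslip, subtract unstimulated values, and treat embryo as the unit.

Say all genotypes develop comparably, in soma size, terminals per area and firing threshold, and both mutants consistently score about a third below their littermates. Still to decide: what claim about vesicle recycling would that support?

The claim depends on what a punctum represents. A 40 kDa dextran is largely excluded from single recycling vesicles but enters bulk endosomes, which 400 pulses at 40 Hz strongly evoke. With your size window and unstimulated subtraction, the count approximates the number of terminals taking up detectable dextran by activity-dependent bulk endocytosis.

Fewer terminals per field would lower that count without any change in recycling. However, the mutants would need about a third fewer, and you have comparable terminal density, so that explanation fails. Comparable firing thresholds and blocked glutamate receptors likewise make differences in recruitment or recurrent network activity unlikely.

The more relevant limit is that bulk endocytosis is driven by calcium entry and the membrane added by exocytosis. A substantial fall in release across the train could reduce uptake with the endocytic machinery intact. That is conceivable for Nrxn1, given its role in organising release sites, although ten seconds at 40 Hz tends to compress differences in initial release probability. It would change the explanation for reduced bulk uptake, while leaving the phenotype itself standing. A pHluorin measurement of exocytosis during the same train would settle it.

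The count is also thresholded, so fewer participating terminals and less uptake per terminal can both remove puncta. You therefore shouldn't translate the result into exactly a third less membrane retrieved.

You could reasonably claim that Nrxn1 and Syngap mutant hippocampal neurons share a depression of activity-dependent bulk endocytosis, seen as about a third fewer terminals with detectable dextran uptake during intense stimulation. That is a convergent presynaptic phenotype. It would not establish a common molecular cause or a general recycling defect, since single-vesicle endocytosis, exocytosis and vesicle reformation were not measured.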